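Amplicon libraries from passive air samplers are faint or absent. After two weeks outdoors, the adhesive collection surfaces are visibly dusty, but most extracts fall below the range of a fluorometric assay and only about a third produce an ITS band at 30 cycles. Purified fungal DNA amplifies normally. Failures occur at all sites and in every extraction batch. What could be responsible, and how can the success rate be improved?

The likeliest cause is too little recovered DNA, followed by inhibition. Visible dust may be mostly mineral, and unmeasurable DNA is common in usable air samples.

1. Test failed extracts neat and at 1:10, with and without a small fungal DNA spike. Rescue by dilution or a suppressed spike indicates inhibition, so add BSA at 0.4 µg/µL or repurify.

2. If the spike amplifies normally, improve recovery. Cut up the adhesive, bead-beat it directly with 0.5 mm zirconia beads, and elute in 30 µL. Soaking it in acetone or ethanol and extracting the dried residue can lose the whole signal, at least with PCR sealing film. Check recovery by comparing counted spores dried onto adhesive with spores alone, and try another adhesive if yours sheds clumps during beating.

3. If recovery is good, pool more collection area or switch to active sampling.

For existing uninhibited extracts, try more template and 35 cycles, pooling triplicate reactions. Sequence field and extraction blanks too, since extra cycles reveal contaminants.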